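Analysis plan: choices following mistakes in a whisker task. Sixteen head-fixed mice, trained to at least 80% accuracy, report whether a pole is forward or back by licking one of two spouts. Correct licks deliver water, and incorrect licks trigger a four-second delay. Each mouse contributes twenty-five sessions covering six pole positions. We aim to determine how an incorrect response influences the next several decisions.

The primary analysis will be conditioned on inferred engagement. Episodes of one-sided licking contribute disproportionately to expert errors and can make pooled estimates indicate repetition when engaged animals switch. End-of-session trimming misses transient episodes.

Hidden Markov models with state-specific logistic weights for pole position and bias will be fitted from multiple initialisations. Held-out likelihood will select among one to four states. Engaged trials will require a posterior above 0.8 for a steep, accurate state, with alternative thresholds reported.

Each animal's choices will be logistically regressed on position, session and seven lags of signed correct and incorrect choices, preserving original trial order. Negative error coefficients will denote switching. Engaged, disengaged and pooled estimates will carry intervals and error counts.

Before and after separation, we will check two contamination markers: positive error coefficients persisting across lags, and repetition increasing with error-run length.

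Because reversal is not established across tasks, state definitions will be fixed without reference to the outcome. Identically processed simulations with state transitions but no history dependence will provide the null distribution.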